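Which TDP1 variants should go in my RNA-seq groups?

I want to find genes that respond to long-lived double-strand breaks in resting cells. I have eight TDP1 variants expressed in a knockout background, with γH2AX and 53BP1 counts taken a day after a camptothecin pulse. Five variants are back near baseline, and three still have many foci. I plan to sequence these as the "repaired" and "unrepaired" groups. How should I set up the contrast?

Run neutral comets on all eight variants before assigning any groups, paying most attention to the five that look recovered. Some genotypes lose both markers while their breaks remain, and the markers share a pathway, so their agreement settles little. Your reference group could contain your most damaged line, and the contrast would then follow signaling instead of breakage.

Include wild type and empty vector. Collect untreated, washout and 24-hour samples with vehicle controls, at a dose giving clear, unsaturated tails, and stain for foci under identical conditions. Tally apoptotic-looking comets separately. In at least three independent experiments, calculate E(t) as treated minus control mean tail moment. Use E(24) to define your groups, or as a continuous predictor of expression, and report E(24)/E(0) alongside it.

If a variant has tails without foci, check for fragments by premature chromosome condensation and analyze it as its own class. Check TDP1 protein levels too, since unequal expression can confound the contrast. No general factor converts your existing counts into breaks.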